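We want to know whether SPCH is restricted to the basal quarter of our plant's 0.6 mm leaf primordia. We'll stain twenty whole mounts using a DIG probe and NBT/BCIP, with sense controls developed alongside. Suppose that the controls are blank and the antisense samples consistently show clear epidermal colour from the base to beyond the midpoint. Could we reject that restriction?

You are judging extent with a method that may not reveal all of it. Where thinly scattered sources escape detection, a territory looks smaller than it is, and conclusions drawn from the empty part become unsafe. NBT/BCIP can do this to SPCH, probably through limited sensitivity, dropping isolated distal cells and understating overlap with MUTE. That is why locating the true boundary calls for tyramide fluorescence and confocal imaging of tissue stained with Calcofluor in ClearSee.

Your argument, though, would rest on colour that is present. Any cells you missed could only extend a domain that already passes the midpoint, and could never pull it back into the basal quarter. So yes, you could reject the restriction. Run the staining as planned, and report that expression reaches at least halfway along the primordium.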